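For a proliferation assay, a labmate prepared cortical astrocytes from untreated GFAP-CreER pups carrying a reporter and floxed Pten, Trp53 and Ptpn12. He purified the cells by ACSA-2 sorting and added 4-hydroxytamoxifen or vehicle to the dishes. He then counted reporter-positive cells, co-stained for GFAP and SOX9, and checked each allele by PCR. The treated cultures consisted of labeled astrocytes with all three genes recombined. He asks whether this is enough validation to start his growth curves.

His validation is appropriate, and he can start. This genotype calls for more when tamoxifen is given to the animal. The driver can then recombine in rare skin endothelial cells, which readily form angiosarcomas after losing these three genes. Astrocyte markers would miss that population, so mapping in mice should include a search of CD31-stained vessels.

Here, induction took place in dishes of sorted cortical astrocytes. No skin endothelium was exposed, and no induced animal will be aged. GFAP and SOX9 already identify the cells being measured, so a survey of skin vessels would not change how the assay is read.

He should seed treated and vehicle cultures at equal density and matched passage, count them on a fixed schedule, and use independent preparations as biological replicates. Cells with CreER but no floxed tumor suppressors, given the same treatment, will control for effects of the drug and recombinase. An immunoblot at the start will show whether the proteins have had time to disappear.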